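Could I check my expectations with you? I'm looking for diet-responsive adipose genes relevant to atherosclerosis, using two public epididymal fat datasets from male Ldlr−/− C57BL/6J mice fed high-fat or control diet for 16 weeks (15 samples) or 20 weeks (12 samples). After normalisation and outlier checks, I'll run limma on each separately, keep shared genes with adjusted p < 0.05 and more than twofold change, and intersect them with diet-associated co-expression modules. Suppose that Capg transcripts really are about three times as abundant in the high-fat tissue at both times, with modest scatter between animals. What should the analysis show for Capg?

A threefold difference corresponds to a log2 fold change of about 1.6, comfortably above the cutoff of 1. With roughly six to eight mice per group and modest scatter, it should also survive multiple-testing correction. Measurement compression would have to remove over a third of the log effect to defeat the filter, which is unlikely for a well-expressed transcript.

The Ldlr knockout background might shape the response, but both diet groups share it, so it cannot confound their comparison. It limits extrapolation to wild-type mice without changing the result in this atherosclerosis model.

Capg is abundant in macrophages, which accumulate in epididymal fat on a high-fat diet. Changing cell composition could explain much of the increase, but the tissue-level difference would still be real and detectable.

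Capg should therefore appear as upregulated in both datasets, with a log2 fold change near 1.6 and adjusted p below 0.05, and remain in the shared list. It will very probably also fall in a diet-associated module, likely one rich in macrophage and inflammatory genes, and survive the intersection. That would make it a diet-responsive adipose candidate in Ldlr−/− mice, without establishing induction within adipocytes or a causal role in atherosclerosis.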